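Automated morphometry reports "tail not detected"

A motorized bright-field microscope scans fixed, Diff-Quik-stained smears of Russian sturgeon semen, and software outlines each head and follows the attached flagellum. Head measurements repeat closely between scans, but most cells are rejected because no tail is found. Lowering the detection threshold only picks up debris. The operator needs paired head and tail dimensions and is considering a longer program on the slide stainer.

Correct the preparation before tuning the software. Diff-Quik makes Russian sturgeon sperm heads swell even when they have been fixed. The software faithfully outlines the enlarged shape, so repeatable numbers can still be too high. A longer program worsens the swelling for only a faint tail, and a very short one preserves heads but leaves little tail to detect. Plain eosin has the same drawback.

Prepare replacement slides with Spermac. Program 5 minutes in its fixative, followed by 15 minutes of air-drying at 37 °C. Then run baths A, B and C for 1 minute apiece, with a tap-water wash following every bath. Scan the dry slides at 1000× and collect about 30 cells per male.

This recipe has had little validation, so inspect a few slides and their software outlines before releasing the batch. With the acrosome assigned to the head and the midpiece to the tail, expect heads roughly 8 µm long and 1.5 µm wide or slightly less, and tails a little over 50 µm, near electron microscopy dimensions. Plump heads point to swelling, and much shorter traces point to missed or unstained tips.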